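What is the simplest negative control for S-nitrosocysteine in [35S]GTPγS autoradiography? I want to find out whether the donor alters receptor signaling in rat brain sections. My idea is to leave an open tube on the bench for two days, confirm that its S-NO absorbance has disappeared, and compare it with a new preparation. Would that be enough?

No. After two days in light and air, S-nitrosocysteine nearly eliminates receptor-stimulated binding in these sections, whereas fresh donor boosts muscarinic responses. The absorbance tells you only that the donor has gone.

To qualify the old tube, measure basal and stimulated binding on adjacent sections given buffer, fresh donor, old donor or equally old thiol-free vehicle. Accept it only if it matches buffer. The simpler choice is to drop it, compare with buffer, and show specificity using several fresh S-nitrosothiols and reversal by 1 mM dithiothreitol during labeling.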